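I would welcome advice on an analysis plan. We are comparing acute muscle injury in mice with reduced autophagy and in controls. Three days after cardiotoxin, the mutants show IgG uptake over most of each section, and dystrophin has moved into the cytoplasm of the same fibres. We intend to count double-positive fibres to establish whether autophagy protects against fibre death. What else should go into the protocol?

Both markers can appear in fibres that apparently recover, so their agreement could still greatly exaggerate mutant death.

First, divide IgG-positive fibres by morphology, working blind. Those of ordinary size and shape for their genotype, with peripheral nuclei and no infiltrate around them, count as leaky. Infiltrated ones, typically shrunken or misshapen, count as necrotic. Report the two fractions separately.

Second, add a day 6 harvest, since recovery is not firmly established. In the corresponding region, survivors should be full-sized, IgG-negative and peripherally nucleated. Replacements should be small, centrally nucleated and positive for embryonic myosin.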